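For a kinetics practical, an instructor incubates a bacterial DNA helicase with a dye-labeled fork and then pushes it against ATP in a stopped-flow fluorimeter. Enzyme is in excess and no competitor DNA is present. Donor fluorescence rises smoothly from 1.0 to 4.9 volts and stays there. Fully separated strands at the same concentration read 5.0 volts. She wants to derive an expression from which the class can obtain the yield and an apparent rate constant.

The usual approach fits the ATP-started trace and takes its plateau as the yield. Its flaw is that preloading on DNA can leave a helicase well short of what it achieves after preincubation with ATP, by about half in at least one enzyme. A low plateau therefore calls for comparing both orders under matched conditions.

Here, the signal is a weighted average of paired and separated forks, so S = 1.0(1 − F) + 5.0F. The final fraction unwound is (4.9 − 1.0)/4.0, or about 0.98. There is essentially no missing yield for another order to recover, and the ordinary treatment stands.

With enzyme in excess, suppose each remaining fork opens with a constant probability per unit time, k. Then dF/dt = k(A − F), which integrates to F(t) = A[1 − exp(−kt)].

The class should fit A and k, adding a second exponential only if the residuals require it. They should report both as multiple-turnover values for this fork with an ATP start, since k remains an apparent rate under those conditions.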